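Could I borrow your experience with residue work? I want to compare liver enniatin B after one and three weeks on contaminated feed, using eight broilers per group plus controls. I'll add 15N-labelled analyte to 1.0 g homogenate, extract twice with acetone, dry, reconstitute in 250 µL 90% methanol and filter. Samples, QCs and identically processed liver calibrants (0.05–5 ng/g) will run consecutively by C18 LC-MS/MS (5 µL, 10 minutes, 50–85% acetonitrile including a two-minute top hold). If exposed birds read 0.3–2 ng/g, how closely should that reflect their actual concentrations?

Let's start with what reaches the column. At 0.3 ng/g, one gram taken into 250 µL gives 1.2 ng/mL, or 6 pg per injection before losses. That is workable on a sensitive triple quadrupole, and our whole result range sits within the calibration.

Our first concern is lipid. Acetone extracts plenty, and two minutes at 85% acetonitrile won't clear it all from C18, so it may accumulate and suppress ionization in later injections. However, we measure a ratio to a 15N standard, which coelutes with enniatin B and experiences the same suppression. Added before extraction, it also tracks losses to the fatty residue and filter. Halving both signals leaves our answer unchanged. Suppression would have to push the peaks towards noise, which we would see in the internal standard areas and low QCs.

Next we consider enniatin B from elsewhere, which the label cannot correct. It is common in cereal feed, so our calibration liver may contain some, and injector carryover could add more. To shift our lowest result by 20%, we would need 0.06 ng/g, more than the bottom calibrant or over 1% carryover from the top one. A liver blank and a blank after the highest standard would make either obvious.

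We should therefore expect readings of 0.3–2 ng/g to reflect actual parent enniatin B concentrations well, roughly within 10–20%, given acceptable blanks and QCs. A stronger wash may extend column life, but the method as planned should support the comparison between one and three weeks.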